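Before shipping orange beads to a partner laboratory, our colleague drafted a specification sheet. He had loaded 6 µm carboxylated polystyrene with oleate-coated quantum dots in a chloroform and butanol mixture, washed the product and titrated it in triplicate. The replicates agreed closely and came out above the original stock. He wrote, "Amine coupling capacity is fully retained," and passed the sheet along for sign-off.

The titration is careful, but it cannot support that sentence. It counts whatever protons reach, apparently including groups brought in with the oleate. Meanwhile, the dots lodge at the surface and can leave only about a third of the original couplable sites. Blocking is the inferred cause, and his loss could differ, so the sheet needs a direct measurement.

He should compare loaded, original and solvent-only beads in replicate 5 mg samples, with no-EDC controls. After an hour in excess EDC/sulfo-NHS in pH 5 MES, the beads react overnight in pH 8 phosphate with N-APPA, a disulfide reporter, at a dose shown to saturate. He then washes them and releases the bound chromophore with 4 mM TCEP for 45 minutes. The supernatant and two washes are combined and read at 343 nm.

Multiplying blank-corrected absorbance by 10⁶ and the volume in mL, then dividing by 8,000, the path in cm and the mass in mg, gives nmol/mg. He should report the loaded beads' value, described as an upper limit for proteins or DNA.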